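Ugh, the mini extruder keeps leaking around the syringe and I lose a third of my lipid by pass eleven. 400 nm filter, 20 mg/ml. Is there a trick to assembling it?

The usual culprit is a loose or worn seal at the needle, made worse by back pressure. On an Avanti-style extruder, tighten the housing by hand first, then seat both needles fully. If the needles are removable, snug their nuts and check that the little PTFE ferrules are present.

Run eleven passes with buffer alone over dry tissue and see where it gets wet:

- A leak where the needle meets the barrel needs a tighter nut or new ferrule.
- A leak where the needle enters the extruder suggests poor seating or a worn PTFE insert. Reassemble with wetted filter supports, a flat membrane and undamaged O-rings, and replace the insert if it persists.
- Liquid behind the plunger means a worn tip. Swap the syringes to confirm, then replace the faulty one.

If it only leaks with lipid, reduce the pressure. Your 20 mg/ml is reasonable at 400 nm, but hydrate fully, freeze and thaw five times, and work at least 10°C above the lipid's transition temperature. Push slowly, taking 15 to 30 seconds per pass. If it is still stiff, change the membrane and dilute to 10 mg/ml, or go through a 1 µm filter first.

Keep the buffer run as a habit, since it also fills the dead volume.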